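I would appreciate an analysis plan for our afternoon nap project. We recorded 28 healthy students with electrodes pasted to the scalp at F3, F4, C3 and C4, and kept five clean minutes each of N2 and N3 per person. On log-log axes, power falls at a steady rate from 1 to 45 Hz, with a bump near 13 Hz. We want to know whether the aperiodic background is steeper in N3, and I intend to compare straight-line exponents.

Your spectra are scalp recordings of N2 and N3 that fall steadily across the whole band. Straight-line exponents become misleading when a spectrum bends inside the fitted range, as intracranial sleep spectra usually do. There, a lower bend in N3 steepens the line while the exponent of a curved fit hardly changes, so knee frequency is the outcome to compare. You have no such bend, and a line generally describes scalp N2 and N3 well. Go ahead as you intended.

1. Use the same reference and artifact criteria for both stages. Pay attention to arousals and muscle activity, which add high-frequency power and flatten the slope. Confirm that your filters leave 1–45 Hz intact.
2. Estimate a spectrum for each student, channel and stage by Welch's method, using 15-second windows.
3. Fit log10 P(f) = b − χ·log10(f) over 1–45 Hz, where b is the offset and χ is the exponent. Allow up to eight peaks, 1–12 Hz wide, so that the spindle bump near 13 Hz does not pull on the line. Keep these settings identical between stages.
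4. Look over the fits and residuals as routine quality control, and exclude poor recordings by criteria set before you compare stages.
5. Average χ across the four channels, leaving one value per student per stage. Channels from the same head are not independent observations.
6. Subtract each student's N2 value from their N3 value. Run a paired t-test, or a sign test if the differences contain strong outliers.
7. Report the mean difference and its 95% confidence interval, along with the frequency range and peak settings.

If the difference is reliably positive, you can state that the aperiodic background at the scalp is steeper in N3 than in N2.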